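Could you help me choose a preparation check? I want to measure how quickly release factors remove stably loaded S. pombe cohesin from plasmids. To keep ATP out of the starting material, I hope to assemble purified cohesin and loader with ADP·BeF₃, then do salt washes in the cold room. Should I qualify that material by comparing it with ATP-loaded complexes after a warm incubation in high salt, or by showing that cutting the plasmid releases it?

Most people would cut the plasmid first, but that is unlikely to distinguish your preparations. ADP·BeF₃ produces a gripping intermediate that, like loaded cohesin, stays on circles through cold salt washes and leaves linear DNA. You could end up timing the loss of that intermediate.

Choose the warm incubation. Wash ATP and ADP·BeF₃ reactions side by side, measure their starting signals, and give both 60 minutes at 32°C in high salt, trying 500 mM NaCl first. Keep matched portions on ice. Warming removes the intermediate and leaves ATP-loaded cohesin bound, so plan your release experiments around ATP-loaded material.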